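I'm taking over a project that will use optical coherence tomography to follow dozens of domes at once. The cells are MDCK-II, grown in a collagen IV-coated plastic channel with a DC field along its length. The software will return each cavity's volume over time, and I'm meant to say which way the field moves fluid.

The standard analysis takes falling volume as outward pumping, which overlooks leakage and collapse, whatever the instrument. In a field, these domes empty as their monolayer migrates, but fill where PI3K inhibition holds it still.

I'll pretreat the channel with 25 µM LY294002 (one hour, 37 °C), continue that dose in the flow, and add transmitted-light movies to track the sheet. Using motion alone, I'll pick domes in nearly stationary areas. A second channel will get drug without current. I'll report the difference between channels as the volume response of PI3K-inhibited domes.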